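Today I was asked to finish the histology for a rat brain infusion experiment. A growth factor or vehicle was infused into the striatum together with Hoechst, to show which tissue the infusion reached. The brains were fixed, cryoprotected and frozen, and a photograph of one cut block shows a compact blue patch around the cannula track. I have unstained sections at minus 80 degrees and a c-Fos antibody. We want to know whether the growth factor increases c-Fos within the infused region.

Hoechst given to living tissue can hold its position through fixation and cryosectioning, then spread to all nuclei once the section is wet. My usual opening PBS wash could therefore enlarge the apparent infusion zone or erase its boundary, whether or not I skip DAPI.

So the microscope comes first. I will thaw the slides in a closed jar of desiccant, let them air-dry away from light, and scan them bare, with no liquid or coverslip. I need the patch and section outline clearly recorded before I stain for c-Fos.

Afterward I will overlay the scans using the ventricles, tissue edges and cannula track, keeping c-Fos hidden. The dry scan will determine where I place equally sized measurement regions, which must be much wider than the alignment error. I will compare c-Fos-positive area per tissue area between growth factor and vehicle brains.

The evidence for spreading is qualitative and comes from tumor slices, so I will image a spare brain section before and after wetting. Any slide wetted prematurely gets its map from a dry neighbor.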